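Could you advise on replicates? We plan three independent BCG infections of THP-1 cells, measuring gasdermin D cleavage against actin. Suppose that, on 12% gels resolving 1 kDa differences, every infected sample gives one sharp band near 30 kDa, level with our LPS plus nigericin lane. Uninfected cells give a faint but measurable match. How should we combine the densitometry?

Your averages will depend on identifying a molecule by how far it travels. That goes wrong when a relative travels about as far and gets measured with it. Mycobacteria-infected THP-1 cells can give two such gasdermin D bands, both seen by two different antibodies, with only the upper matching the pore-forming fragment. Pooling them inflates the result.

Your gels, however, would separate that pair, and you would have a single band aligned with the authentic fragment. Ordinary densitometry is therefore sufficient. Divide each band by its actin signal, then divide the infected value by its time-matched uninfected value. Treat each independent infection as one replicate, and report the three fold changes in cleavage with their geometric mean.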